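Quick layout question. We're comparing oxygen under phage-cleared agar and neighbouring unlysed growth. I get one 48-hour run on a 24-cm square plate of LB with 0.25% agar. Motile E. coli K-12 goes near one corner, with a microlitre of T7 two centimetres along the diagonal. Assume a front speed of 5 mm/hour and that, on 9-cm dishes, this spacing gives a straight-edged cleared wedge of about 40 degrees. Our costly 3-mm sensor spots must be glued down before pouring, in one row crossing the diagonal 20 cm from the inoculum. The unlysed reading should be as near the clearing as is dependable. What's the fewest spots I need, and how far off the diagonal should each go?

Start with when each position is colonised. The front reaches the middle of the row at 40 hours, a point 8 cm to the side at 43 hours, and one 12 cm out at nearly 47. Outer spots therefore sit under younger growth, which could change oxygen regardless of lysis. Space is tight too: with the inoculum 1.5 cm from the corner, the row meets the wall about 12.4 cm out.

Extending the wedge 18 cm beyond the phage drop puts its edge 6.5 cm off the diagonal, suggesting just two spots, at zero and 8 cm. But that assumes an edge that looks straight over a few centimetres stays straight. It also takes for granted that cells beside the wedge keep swimming directly away from the inoculum. Why should they? They follow attractant, and killing leaves it unconsumed inside the wedge. The neighbouring fronts should feel an inward pull, which works against the sideways spread of infection.

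Your measurements cannot settle how that contest ends. The answer is an empirical one: on large plates under conditions like these, the two fronts commonly bend together and join about 15 cm out. The infection carries on at their junction and leaves only a narrow line of clearing. The distance is approximate, and a photograph of your plate at around 30 hours would show whether closure is happening.

Your row should therefore cross that narrow line. This also eases the timing and space problems, because a spot 3 cm aside is reached at about 40.5 hours and is far from the wall. Symmetry makes a second flank unnecessary.

Use two spots, one centred on the diagonal and one 3 cm to one side. There is some risk of the line wandering, so check that it covers the central spot before interpreting the readings.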